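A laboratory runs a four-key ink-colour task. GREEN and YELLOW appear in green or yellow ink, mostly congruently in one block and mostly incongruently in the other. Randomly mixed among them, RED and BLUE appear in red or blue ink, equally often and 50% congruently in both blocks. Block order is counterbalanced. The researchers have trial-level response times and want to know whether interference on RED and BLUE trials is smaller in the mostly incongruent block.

Begin with how a response time arises. A word can retrieve the response made at its latest appearance, even several trials earlier, saving b milliseconds when that response is required again.

Suppose a word takes k colours and is congruent with probability p. A congruent trial matches the earlier response with probability p. An incongruent trial matches with probability (1 − p)/(k − 1). Retrieval therefore enlarges the congruency effect by b × g, where

g = p − (1 − p)/(k − 1).

Its contribution to the block interaction is b × (g₁ − g₂). This can mimic control, despite previous-trial adjustment, when the analysed words change their congruent proportion between blocks. Evidence on how much it explains is mixed.

Here, RED and BLUE have k = 2 and p = 0.5 throughout. Both gaps are zero, so the contribution is zero whatever b is. Tabulating match rates by congruency and block will check that balance.

Go ahead with the ordinary multilevel model, `cong * block_type`, on correct RED and BLUE trials. Reliably smaller interference in the mostly incongruent block supports the usual reading that control has adjusted.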